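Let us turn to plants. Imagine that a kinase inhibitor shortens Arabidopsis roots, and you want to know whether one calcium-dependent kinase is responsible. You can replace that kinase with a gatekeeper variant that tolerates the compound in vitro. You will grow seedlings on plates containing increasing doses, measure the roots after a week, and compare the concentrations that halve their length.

Nearly everyone's first move is to check that the untreated seedlings look healthy, look for resistance, and dismiss the kinase if none appears. But a healthy organism can carry an impaired enzyme. We know this from the malaria parasite, where a gatekeeper change makes CDPK1 resistant and removes about half its activity. Those parasites grow perfectly well, and inhibitors stop them just as easily, sometimes a little more easily. One substitution has changed two things.

So give your two plant kinases a separate substrate, and compare phosphate transferred per minute per microgram of enzyme. Don't settle for watching the kinase label itself, because it can go on doing that when it barely touches anything else. Then plate two independent variant lines beside wild type, include an unrelated root growth inhibitor, and measure inhibition of the kinase in treated roots.

Now you can read the plates. Strong resistance specific to your compound means you accept the target. If you find no resistance and a weakened enzyme, your next job is to test the compound against the kinases that might be covering for it.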